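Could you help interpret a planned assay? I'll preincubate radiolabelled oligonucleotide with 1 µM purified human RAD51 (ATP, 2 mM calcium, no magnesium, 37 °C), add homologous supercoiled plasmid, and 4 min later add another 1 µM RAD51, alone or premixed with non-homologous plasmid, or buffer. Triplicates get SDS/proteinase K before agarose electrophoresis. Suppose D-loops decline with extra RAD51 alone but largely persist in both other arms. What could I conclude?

The buffer arm shows that D-loops survive the further incubation and dilution, so their decline depends on the second dose of protein. The first 1 µM RAD51 can coat about 3 µM nucleotides of oligonucleotide. Provided that roughly covers your probe, the second dose is largely free to bind the plasmid. Premixing with non-homologous plasmid soaks up this free protein while delivering the same preparation and storage buffer.

A contaminating nuclease could also release D-loops by nicking the plasmid and removing the supercoiling that stabilises them, and competitor DNA could divert it. However, every arm already contains 1 µM of the same preparation. Doubling it should only roughly double any nicking, so a nuclease active enough to cause a marked loss should also erode D-loops noticeably in the buffer arm, where they largely persist. Calcium without magnesium is also a poor condition for most likely contaminants. Nicking is therefore an unlikely explanation.

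Because all samples are deproteinised, the weaker band reflects fewer joint molecules surviving to the gel, and cannot be explained by a protein-induced mobility shift.

You could conclude that excess free RAD51 destabilises preformed D-loops under these conditions, and that competitor DNA protects them by sequestering it. The likely route is RAD51 binding to the D-loop-containing plasmid, although the assay does not distinguish binding to the duplex from binding to the displaced strand.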